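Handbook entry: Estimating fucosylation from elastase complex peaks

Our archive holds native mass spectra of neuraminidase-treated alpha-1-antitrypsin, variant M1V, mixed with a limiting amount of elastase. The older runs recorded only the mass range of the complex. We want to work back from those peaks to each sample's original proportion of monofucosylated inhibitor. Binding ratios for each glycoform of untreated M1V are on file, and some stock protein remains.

1. Set aside the untreated ratios. Core fucose favors complex formation in sialylated M1V, but the advantage disappears after neuraminidase, although the fucose stays attached. It probably works by positioning the glycan's sialylated tips. Correcting for an absent advantage would underestimate fucosylation.
2. Assay untreated and digested stock with the archive's substoichiometric elastase dose, in at least three independent experiments. Digestion can change function, so every protein and variant needs this check.
3. Confirm complete desialylation, because a leftover sialic acid (291 Da) mimics two fucoses (292 Da).
4. For peaks differing only by one fucose (146 Da), calculate R = complex intensity/free inhibitor intensity, then F = R(monofucosylated)/R(non-fucosylated). This measures the enrichment that needs correcting.
5. Divide each archived monofucosylated/non-fucosylated complex ratio by the digested stock's F. Use one if F and its uncertainty lie within assay tolerance of one, as expected. A higher value calls for checking residual sialylation and adducts.
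6. Apply this estimate only where little inhibitor was consumed, because depletion shifts the free pool away from its starting composition.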